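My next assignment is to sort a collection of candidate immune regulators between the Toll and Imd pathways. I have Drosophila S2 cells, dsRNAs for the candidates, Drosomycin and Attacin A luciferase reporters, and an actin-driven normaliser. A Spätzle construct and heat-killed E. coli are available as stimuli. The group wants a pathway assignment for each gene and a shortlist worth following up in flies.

The choice that matters most is my specificity control. The textbook suggests Relish, but Spätzle-induced Drosomycin activity in S2 cells needs both Relish and Dorsal, although the upstream Imd components tested are dispensable. Sorting by Relish dependence could therefore put Toll regulators under Imd. The two factors might cooperate at the promoter, though knockdowns cannot establish that.

1. I will calibrate first, because results are mixed across labs. I expect MyD88, Dorsal and Relish knockdowns each to remove most induction, and Dif, PGRP-LC, Imd, Tab2 and Kenny knockdowns to leave it largely intact. I will introduce dsRNA, reporter, normaliser and Spätzle construct together, include induced and uninduced GFP dsRNA wells, and read at about 48 hours.

2. Taking R as reporter over normaliser, I will compute percent activity as 100 × R(knockdown) / R(induced GFP). Uninduced wells define complete loss of induction, and this calibration supplies my effect sizes.

3. When screening, I will use MyD88 as the control that should block Toll, and Imd or Kenny as the one that should not.

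4. I will check that the Imd-side dsRNAs suppress the Attacin A reporter after four hours of heat-killed E. coli. If the upstream ones work there but spare the Spätzle response, the need for Relish is unlikely to reflect Imd signalling. If they reduce both, I will investigate accidental Imd stimulation.

5. Where silencing a candidate raises a reporter, I will co-silence it with MyD88 or Imd. Suppression tells me which adaptor is needed. It does not place the candidate upstream, since a downstream inhibitor could be restraining that adaptor's basal signal.

6. I will confirm candidates in infected and uninfected flies using several target genes, because one knockdown can raise Attacin A induction while cutting Diptericin induction by roughly a third to a half.

A new cell stock, promoter or stimulus, including constitutively active Toll, means recalibrating. I will not carry the Dorsal and Relish pattern over to adults, where Dif is the main Toll effector.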